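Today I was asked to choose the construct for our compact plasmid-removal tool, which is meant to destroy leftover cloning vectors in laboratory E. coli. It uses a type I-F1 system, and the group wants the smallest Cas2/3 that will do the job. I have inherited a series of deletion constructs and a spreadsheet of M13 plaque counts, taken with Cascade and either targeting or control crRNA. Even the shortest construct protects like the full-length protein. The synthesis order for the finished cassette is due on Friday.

Ordinarily I would pick the shortest construct that protects, but Cascade alone can suppress M13, so I could be ordering a tool that degrades nothing. I will hold the order and transform each strain separately with multicopy target and non-target plasmids, scoring non-target over target colonies per microgram. I need full-length and Cascade-only strains alongside, because Cascade also hinders plasmids partly by itself. Only deletions that beat the Cascade-only score by clearly more than replicate scatter go on my shortlist, and I will favour the smallest that approaches full-length performance.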